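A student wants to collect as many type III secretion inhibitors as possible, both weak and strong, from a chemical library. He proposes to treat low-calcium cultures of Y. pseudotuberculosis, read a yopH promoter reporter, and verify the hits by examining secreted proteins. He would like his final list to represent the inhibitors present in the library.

**1. What is wrong with the familiar sequence of reporter first and secretion second?**

It removes false hits but cannot recover missed inhibitors. Some compounds lower secretion by 30–50% without detectably affecting this reporter. They leave the process at the first stage, so even perfect confirmation of his hits says nothing about them.

**2. Why might the promoter fail to respond?**

The likely link between secretion and the promoter is feedback. One possibility is that this requires a severe block, around 70% or greater. Another is that it responds only when particular steps are blocked, which would let some powerful inhibitors escape too.

**3. How should he build his list?**

He should measure export for each library member. With a YopM–β-lactamase strain, he can pellet the induced cultures, add nitrocefin to the supernatants, and compare absorbance at 490 nm against DMSO controls. After ruling out toxicity and direct enzyme inhibition, he should list every compound whose effect exceeds replicate noise and holds up on gels of several secreted proteins.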